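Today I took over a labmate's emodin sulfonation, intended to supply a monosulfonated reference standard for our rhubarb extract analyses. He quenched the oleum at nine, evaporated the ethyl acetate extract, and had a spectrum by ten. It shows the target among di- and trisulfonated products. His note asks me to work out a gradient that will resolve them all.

The spectrum was taken only an hour after the quench, on material that was never neutralized. That mixture is still losing sulfonic acid groups, so I would be designing a gradient for compounds about to disappear. I will give the whole residue about three hours of stirring in acetonitrile/hexane, unheated. Even the disulfonated material should go, leaving one monosulfonic acid. I will check both layers and any solid by NMR at one and three hours, against an internal standard, and chromatograph when the polysulfonated resonances are absent.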